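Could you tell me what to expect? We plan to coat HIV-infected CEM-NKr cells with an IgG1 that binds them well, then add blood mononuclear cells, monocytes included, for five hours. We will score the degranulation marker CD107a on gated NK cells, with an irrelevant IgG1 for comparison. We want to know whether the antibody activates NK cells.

Your wells will pair a phagocyte with a target bigger than itself. A cell that must surround its prey can fail on a bulky one, however well it is coated. That is probably why primary monocytes can show no uptake of infected CEM-NKr cells, so that good antibodies look inactive. Labs differ on this, and anyone measuring uptake should check the line against primary CD4+ T cells, the default target for that job.

Your monocytes may well engulf nothing, but you aren't scoring them. NK cells degranulate on contact, without enclosing anything. Keep CEM-NKr and run the assay as planned. If the antibody engages NK Fc receptors effectively, expect more CD107a-positive NK cells than with the irrelevant IgG1, and report that difference.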